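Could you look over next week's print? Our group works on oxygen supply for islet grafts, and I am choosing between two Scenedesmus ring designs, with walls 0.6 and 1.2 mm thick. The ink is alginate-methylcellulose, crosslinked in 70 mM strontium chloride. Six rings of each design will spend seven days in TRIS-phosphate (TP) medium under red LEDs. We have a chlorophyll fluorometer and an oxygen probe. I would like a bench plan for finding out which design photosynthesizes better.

You can move these rings directly from the crosslinking bath into their culture medium.

That transfer needs more care when the destination is an RPMI-based medium. Freshly crosslinked Scenedesmus can then die over several days, despite looking normal at first, unless it gets five minutes in TP beforehand. Your rings go into TP and stay there, so a separate soak would add nothing.

1. Print both designs from one batch of ink so that the starting cell density matches. Record the ink volume per ring.
2. Cover the rings with 70 mM SrCl₂ for ten minutes, staggering the starts to keep exposure equal.
3. Remove the bath and submerge each ring in the same volume of TP, one ring per well.
4. Incubate under red light at about 100 µmol photons/m²/s. Alternate the designs across the plate, and keep temperature and medium changes identical.
5. On days one, four and seven, photograph the rings to record their greening and shape.
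6. On the same days, measure steady fluorescence in the light, F, and the maximum during a saturating pulse, Fm′. Calculate Y(II) = (Fm′ − F)/Fm′. Keep illumination and probe distance fixed.
7. Measure the rise in dissolved oxygen over a fixed illuminated interval in a closed chamber, with a TP-only blank. Express production both per ring and per volume of ink.
8. Compare the designs at each time point, treating each ring as one replicate, and confirm any difference with a fresh batch.

Base your choice mainly on oxygen production, since yield describes efficiency and two equally efficient rings can release different amounts. If the chosen design is later printed for culture with islets in an RPMI blend, add the five-minute TP soak immediately after crosslinking. Next week's run can go ahead with the ordinary transfer.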